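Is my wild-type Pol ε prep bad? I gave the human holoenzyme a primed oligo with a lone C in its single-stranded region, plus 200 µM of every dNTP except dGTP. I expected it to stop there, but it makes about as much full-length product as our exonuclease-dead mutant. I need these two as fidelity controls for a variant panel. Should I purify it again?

Your prep may be fine. Healthy human Pol ε can cross C about as easily as the dead mutant, mostly by putting in A. That mispair may escape proofreading, though the mechanism is unproven.

Change the test base to a lone A, G or T, withholding dTTP, dCTP or dATP respectively. Stay at 200 µM for the other three, as physiological levels can hide the difference. Match polymerase activities using all four dNTPs, and add DNA in several-hundredfold excess. Take samples at 1, 2, 3 and 4 minutes at 37 °C, and score 100 × full-length / (full-length + stalled), without counting unused primer. Average a flat series. A rising one suggests rebinding, so cut the enzyme.

Before repurifying, see whether your prep trims a mismatched primer without dNTPs. Try independent nucleotide and oligo batches too. If you sequence the product, G opposite C suggests stray dGTP or template carryover, while A fits misincorporation or a deaminated template.

Not every lab sees the same pattern, so verify that your controls differ before starting the panel.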